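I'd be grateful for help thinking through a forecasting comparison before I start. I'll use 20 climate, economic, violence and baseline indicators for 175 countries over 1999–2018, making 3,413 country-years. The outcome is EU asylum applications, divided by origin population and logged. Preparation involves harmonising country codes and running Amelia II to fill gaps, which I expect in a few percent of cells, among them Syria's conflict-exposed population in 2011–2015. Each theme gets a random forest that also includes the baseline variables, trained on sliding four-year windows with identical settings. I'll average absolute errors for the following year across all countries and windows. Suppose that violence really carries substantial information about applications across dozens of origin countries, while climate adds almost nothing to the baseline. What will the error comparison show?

The forests share outcomes, windows and baseline variables, so the concern is any error that falls unevenly on the themes. Imputing Syria's conflict exposure is one. Amelia II assumes that observed data can account for the gaps, and will probably understate such extreme values. That error would not cancel, because it specifically handicaps violence.

Its reach is small, however. Five country-years are about 0.2% of roughly 2,700 forecasts. Even an extra error of three log units in each would add only about 0.006 to the mean, and spillover to other countries should be limited by the many correctly recorded conflicts. For a rough comparison, an improvement of 0.2 log units across 40 countries would lower the mean by about 0.05. Other gaps would have to be heavily concentrated in those countries' conflict data to erase that gain, and nothing given suggests this.

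Another asymmetry is that stable climate variables can help a forest recognise countries and recall their usual application levels. That could flatter climate against a weak baseline, but here climate is supposed to add almost nothing to the baseline, leaving little room for such an advantage.

The comparison should therefore show a lower mean absolute error for violence than for climate, with climate near baseline performance or slightly worse. The margin may look modest because peaceful countries dilute the gain, and Syria's imputation may narrow it slightly without reversing it. A baseline-only forest would make each theme's contribution visible. The position of economy does not follow from the stated assumptions.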